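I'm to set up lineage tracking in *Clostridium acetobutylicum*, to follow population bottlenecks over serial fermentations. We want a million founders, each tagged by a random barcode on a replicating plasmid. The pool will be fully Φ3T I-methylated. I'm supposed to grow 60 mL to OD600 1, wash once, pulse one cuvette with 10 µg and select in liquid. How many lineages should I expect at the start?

The obvious fear is that the host's restriction enzyme will destroy the pool, but the methylation takes care of that.

What bothers me more is that we need a huge number of separate uptake events from cells gathered late. The stage of growth can affect how well bacteria accept DNA, and a shortfall is easily hidden, because a few successful cells will soon fill a bottle.

Here each transformant founds one lineage. At the low thousands per microgram that this preparation can give, I should expect perhaps 20,000 founders, some fifty times too few. If I assumed a million, I would blame the fermentation for a bottleneck that occurred in the cuvette.

I'll propose collecting the cells in early exponential phase, at OD600 0.2–0.25, from 320 mL so that there are enough. They'll get two ice-cold anaerobic washes in sucrose-phosphate buffer, resuspension in 1.6 mL and DMSO to 10%. I'll pulse 590 µL at 2.0 kV in a 4 mm cuvette and allow four hours of recovery. This can do a thousandfold better, perhaps because younger cells let more DNA in, but not every lab sees the benefit. To check, I'll plate dilutions from a pilot pulse and sequence its barcodes, since sister cells formed during recovery would otherwise count as separate founders.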